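Someone growing single mammary cells in gel would naturally assume that counting organoids counts progenitors. Some progenitors, however, make clones too small to see, and reveal themselves only when apparently empty wells are replated. A population that makes smaller clones is thus mistaken for one with fewer founders.

The error arises whenever detection requires a property that varies among true cases. Its victims belong to one class, so collecting more data by the same rule preserves the bias.

Consider a worked case.

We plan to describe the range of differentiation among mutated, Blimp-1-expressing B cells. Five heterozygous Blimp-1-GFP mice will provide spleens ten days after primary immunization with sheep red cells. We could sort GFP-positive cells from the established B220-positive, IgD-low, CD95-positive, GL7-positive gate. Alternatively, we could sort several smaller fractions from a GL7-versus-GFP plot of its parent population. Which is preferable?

The established gate requires GL7 much as organoid scoring requires size. Germinal center cells evidently become poorer in GL7 as they acquire Blimp-1, although that progression is inferred. The first option therefore loses mutated cells toward the mature end and makes the range seem narrower than it is.

Choose the second option, but note a difference from the cultures. There, every well is worth replating, whereas pooling everything here would add largely unmutated cells.

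Divide the GFP-positive range into dim and bright, guided by CD138, which lies mainly on bright cells. Retain both GL7-positive fractions. Among cells with little or no GL7, retain the mutated bright fraction and reject the dim fraction, which is mostly germline. Exclude conventional B220-intermediate plasma cells too. Because the dim fraction has been little tested, sequence a few of its cells alongside those retained, using follicular B cells to establish background error.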